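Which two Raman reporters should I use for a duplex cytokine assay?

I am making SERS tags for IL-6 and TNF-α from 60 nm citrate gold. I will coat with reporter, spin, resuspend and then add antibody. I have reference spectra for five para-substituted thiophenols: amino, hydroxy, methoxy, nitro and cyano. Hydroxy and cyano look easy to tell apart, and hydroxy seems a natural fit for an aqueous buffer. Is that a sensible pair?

Best answer: Keep cyano, but replace hydroxy with nitro. The hydroxy compound is likely to precipitate your gold before it meets the antibody.

Citrate gold stays dispersed because its negatively charged particles repel each other. Thiols displace citrate and weaken that charge, and a water-friendly substituent does not make up for the loss. Electron-withdrawing substituents preserve more charge, possibly because more of the reporter binds as thiolate, although that explanation is unproven.

Start by ranking your compounds by the Hammett constant σp, which is positive for electron-withdrawing groups. The order is nitro (0.78), cyano (0.66), methoxy (−0.27), hydroxy (−0.37) and amino (−0.66). Expect trouble below roughly −0.2. Only then compare spectra among the leaders. Nitro at 1336 cm⁻¹ and cyano at 2225 cm⁻¹ are well separated.

Make each tag fresh:

1. Bring 1 mL of colloid (2.6 × 10¹⁰ particles) to 2 mM borate, pH 8.5.
2. Add 2 µL of 2 mM reporter in acetonitrile. Include dithiobis(succinimidyl propionate) if you want covalent antibody attachment.
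3. Vortex and rotate for five minutes at room temperature.
4. Spin for ten minutes at about 5,500 rpm, adjusted for your rotor.
5. Resuspend in 1 mL of 2 mM borate.

Take uncoated gold through the same handling and compare after resuspension, since a marginal coating can look fine until it is spun. Good tags stay red and match the control's absorbance near 539 nm. Violet liquid or black sediment means failure. Favour zeta potentials close to the uncoated value of about −50 mV. Sizing alone misses settled aggregates, and drying for electron microscopy creates new ones.

Do run that control, because the ranking rests on few compounds and the boundary may move with dose, pH or particle size. Ionizable groups also bring their own charge.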